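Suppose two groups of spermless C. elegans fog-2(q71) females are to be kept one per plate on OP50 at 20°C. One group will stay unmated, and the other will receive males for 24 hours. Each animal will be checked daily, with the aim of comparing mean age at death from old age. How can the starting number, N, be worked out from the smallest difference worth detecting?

Each female contributes an age-related death only if nothing else removes her first. We therefore need both the number of such deaths and the chance of obtaining one.

1. Assume independent lifespans with a common standard deviation s, and approximately normal group means. With n deaths per group, the difference between means has standard error s√(2/n).

2. For 80% power at two-sided 5% significance, the true difference d must equal about 1.96 + 0.84 = 2.8 standard errors. Solving d = 2.8s√(2/n) gives n ≈ 16(s/d)². If s is six days and d is four, n is 36.

3. Let r, h and q be the fractions lost to vulval rupture, internal hatching and everything else. Each animal has one recorded fate, so the fraction dying of old age is p = 1 − r − h − q.

4. In unmated females, r exceeds one half, and very few dry on the dish wall. After brief mating, r is small but h is about one half. Either way, the default for p is 0.40–0.45.

5. The expected yield is Np, so N = n/p. Obtaining 36 deaths takes 80–90 females, or about 110 with a cautious p of 0.33. Borrowing p = 0.9 from unmated hermaphrodites would give 40 animals and only 16–18 deaths. Failed matings need their own additional allowance.

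6. Step 5 assumes the default holds locally, but results differ between labs. Estimate p by following about 30 females per group side by side until death, and round it down because that estimate is rough.

7. Raising N leaves unchanged which kinds of animal are excluded. The means therefore describe only females escaping both events. Define exclusions beforehand, record each loss's day and cause by group, and also compare the groups with both events counted as deaths.

For this example, budget 90 females per group and let the pilot set the final N.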